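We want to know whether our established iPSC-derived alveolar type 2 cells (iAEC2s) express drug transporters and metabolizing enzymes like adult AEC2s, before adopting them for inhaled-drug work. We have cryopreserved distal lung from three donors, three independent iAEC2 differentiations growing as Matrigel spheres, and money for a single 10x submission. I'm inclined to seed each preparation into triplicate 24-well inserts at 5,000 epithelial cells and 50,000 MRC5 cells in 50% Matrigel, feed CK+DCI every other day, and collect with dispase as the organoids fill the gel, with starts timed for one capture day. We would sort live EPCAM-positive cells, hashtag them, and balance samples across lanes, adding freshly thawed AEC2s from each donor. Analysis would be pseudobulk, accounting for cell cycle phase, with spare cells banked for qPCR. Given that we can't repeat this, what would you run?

The biggest risk is that the co-culture changes the cells you want to evaluate. Your established iAEC2s grow as Matrigel spheres, whereas each insert would start with ten fibroblasts per epithelial cell, sharing a small volume of medium for probably two or three weeks. That is ample exposure to shift alveolar identity and drug-handling genes. Meanwhile, the adult cells would go through several doublings in CHIR, KGF and dexamethasone, and would probably lose some mature metabolic expression. The two could converge and look reassuringly alike. Your thawed AEC2s would reveal the adult drift, but nothing would show what your ordinary iAEC2s express, and cell cycle adjustment cannot recover that.

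Sparse detection worries me less. A transcript at ten per million is missed in most single cells, but 2,000 cells at 10,000 UMIs each give about 200 pseudobulk counts. Hashtagging and balancing deal with lane effects. Three preparations per side should reveal severalfold deficits, though they cannot establish close equivalence. Thawing will induce stress genes, but a few cold hours are unlikely to erase large differences in transporters and enzymes. Dexamethasone may raise some of these in the iAEC2s, but it belongs to the model you would actually use.

The adult reference does need to be pure. EPCAM also captures club and ciliated cells, and if club cells express a cytochrome P450 at fifty times the AEC2 level, 2% contamination doubles its apparent expression. Single-cell data let you exclude them before pooling counts, so your sort is adequate provided you build pseudobulks from annotated AEC2s.

I would drop the MRC5 inserts and submit six samples: the three iAEC2 differentiations straight from their usual spheres, at their usual harvest age, and freshly thawed AEC2s from the three donors. Keep your sorting, hashtags, lane balancing and qPCR bank, and spend the freed capacity on roughly 2,000 to 3,000 well-sequenced AEC2s per sample.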